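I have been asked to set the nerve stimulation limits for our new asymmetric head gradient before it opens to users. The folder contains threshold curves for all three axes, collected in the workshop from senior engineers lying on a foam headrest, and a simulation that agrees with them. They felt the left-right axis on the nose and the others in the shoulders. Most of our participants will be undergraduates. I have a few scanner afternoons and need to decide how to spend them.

Curves like these come from particular people lying wherever their heads settle. Shoulders block further insertion, so unimaged heads probably sat too far out. On the face-stimulating left-right axis, each footward centimeter can add roughly 20 mT/m, and older age raises that threshold too. Neither the simulation nor agreement on the other axes would protect me.

So left-right gets my afternoons. I need 20–30 people of our participants' ages, fully inserted in the real RF coil, with the glabella's offset from isocenter measured on localizers. At several rise times, I will raise the amplitude to first sensation, refine it, and note the location. That position slope rests on one coil, so I will repeat at 2 and 4 cm footward.

Keeping those who feel nothing, I will fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, with zero-to-peak rise time τ, amplitude G, and mean-centered age and offset as φₖ. Setting this to zero gives the median amplitude. My limit belongs below that median for young, fully inserted participants.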